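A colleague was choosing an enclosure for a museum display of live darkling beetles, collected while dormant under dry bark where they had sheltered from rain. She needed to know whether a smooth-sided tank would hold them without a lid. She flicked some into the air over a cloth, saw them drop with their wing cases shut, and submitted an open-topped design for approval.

Keep the lid for now. Dormant beetles with working wings can ignore being thrown, so this check cannot establish flightlessness. Give them something they want to escape. Inside a mesh cage, set an earthen tile in the middle of a tray and pour water halfway up it. Place about 20 beetles on its wet top and watch for departures by air. The dampness urges them off, and the moat prevents walking. Any takeoff rules out an open tank. The approach is known from only one species, so even if all stay put, containment remains unproven.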